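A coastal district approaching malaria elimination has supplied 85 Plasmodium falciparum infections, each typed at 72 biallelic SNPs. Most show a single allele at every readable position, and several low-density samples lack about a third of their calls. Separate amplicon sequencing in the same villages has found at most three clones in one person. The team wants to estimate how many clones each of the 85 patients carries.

Suppose an infection contains m unrelated haploid clones, and an allele has frequency p. All clones carry it with probability p^m, and all carry the alternative with probability (1 − p)^m. Expected heterozygosity is therefore

H(m) = average over called loci of [1 − p^m − (1 − p)^m].

At p = 0.3, H is zero for one clone, 0.42 for two and 0.97 for ten. Homozygous samples would thus seem to exclude large m under any upper bound.

However, missing loci contribute no evidence, and THE REAL McCOIL's categorical method must fit p jointly with m. In practice, a generous bound can leave homozygous samples with enormous estimates, particularly those rich in missing or minor-allele calls. Whether poor frequency estimates or poor convergence is responsible remains unsettled.

The bound must therefore come from outside the fit. Set maxCOI to 3, following the amplicon data, and start M0 within it. Compare each sample's observed heterozygosity with H at its estimate, then rerun with different caps and starts. Treat jumps in homozygous samples as artifacts, and raise the cap if samples reaching it clearly exceed H(3).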